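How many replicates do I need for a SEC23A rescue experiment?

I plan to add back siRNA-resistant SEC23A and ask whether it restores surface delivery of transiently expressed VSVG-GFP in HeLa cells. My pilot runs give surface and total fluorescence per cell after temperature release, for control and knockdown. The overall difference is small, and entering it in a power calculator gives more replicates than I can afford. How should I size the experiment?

Recalculate the effect first. SEC23B probably compensates at modest cargo loads, so your overall difference may dilute a defect concentrated in bright cells. Keep those cells, and split every condition at its run's control 40th and 80th GFP percentiles. For each class, calculate R, the knockdown median divided by the control median of background-corrected surface/total signal. Prespecify the high class for the rescue, and base power on its log R, the fraction you expect to restore and the variation between runs. Small pilots give uncertain estimates, so allow a margin, and still report every class.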